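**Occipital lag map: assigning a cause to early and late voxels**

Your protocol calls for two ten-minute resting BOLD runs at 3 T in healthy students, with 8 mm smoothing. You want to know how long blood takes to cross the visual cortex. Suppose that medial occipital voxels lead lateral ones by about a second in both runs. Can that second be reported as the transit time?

The vascular response behind BOLD takes seconds, and its timing varies by region. In healthy adults, driving all of visual cortex simultaneously yields lags patterned like those at rest, so a repeatable delay need not be travel time. Whether response timing outweighs transport at rest is unsettled, since both may follow the same anatomy.

**Check.** Findings vary between labs, so test your own students.

1. Detrend the resting runs, filter to 0.01–0.1 Hz and upsample to 0.18 s.
2. Cross-correlate voxels with the gray matter mean over ±5.8 s, keeping peaks with r > 0.3.
3. Add a wide-field 6 Hz reversing checkerboard: ten cycles, 6 s on, 24 s off.
4. Map its lags against the activated region's mean (familywise p < 0.001, clusters over 10 voxels).
5. Center both maps within that region, then compare pattern and size.

**Action.** Reserve a transport interpretation for consideration where patterns differ or resting lags are much larger. Expect similar maps, correlating near 0.6. If the task also gives about a second, report a BOLD lag plausibly due mainly to response timing, and drop the transit claim.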